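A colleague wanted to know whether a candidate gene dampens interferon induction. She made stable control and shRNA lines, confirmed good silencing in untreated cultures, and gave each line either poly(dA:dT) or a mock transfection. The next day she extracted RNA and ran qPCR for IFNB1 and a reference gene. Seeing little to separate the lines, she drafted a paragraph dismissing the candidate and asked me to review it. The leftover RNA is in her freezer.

The paragraph needs one more measurement, which is the candidate's own transcript in the stimulated samples. A day of stimulation can bring a silenced mRNA partly or fully back. If that happened, she compared lines that were becoming alike, and tight replicates would not remove the bias toward no effect. Checking the control line alone would not settle it, since the target can hold steady there while rising in the knockdown.

I recommend the following.

1. Thaw the RNA from all four groups and assay the candidate, IFNB1 and the reference together.
2. Subtract the reference Cq from each gene's Cq to get ΔCq. For the candidate, compute the fraction remaining, R = 2^−(ΔCq_knockdown − ΔCq_control), once for mock and once for stimulated cells.
3. Test the shRNA-by-stimulus interaction on ΔCq for both genes. Plot everything against mock-treated controls to show which line shifted.
4. If stimulation brings R near 1, change the verdict to inconclusive. Track mRNA and protein across times and doses, looking for lasting depletion with a measurable, unsaturated response.
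5. In that case, let a knockout or an acute inhibitor decide the question, since neither relies on RNA interference. Also overexpress the candidate, which should lower induction if it is a suppressor.
6. Use cGAMP or STING knockout before assigning any effect to STING, because poly(dA:dT) can also engage RIG-I.

If the protein proves low throughout stimulation, rebound is not the explanation. She should then weigh saturation, bypass and redundancy against a real absence of effect.

She should not presume rebound, either. Support for it is limited to sparse mRNA evidence, with neither protein recovery nor a causal link to weaker phenotypes established. Finding it would not prove interferon feedback, because impaired silencing or transfection itself could be responsible. Still, the check costs her one qPCR plate.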